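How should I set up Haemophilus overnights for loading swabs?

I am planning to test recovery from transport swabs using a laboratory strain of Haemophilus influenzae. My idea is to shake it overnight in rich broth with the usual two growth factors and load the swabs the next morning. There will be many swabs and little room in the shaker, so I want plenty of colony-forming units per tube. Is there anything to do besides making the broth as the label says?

Look at the starting pH before anything else. Broth made by the label is close to neutral, and that can cost you most of your live yield. Strain Rd KW20, shaken in supplemented brain-heart infusion, gives about four times the viable count at 18 hours from pH 9.0 that it gives from pH 7.5. Starting on the acid side is worse still. The culture turns its broth more acidic overnight, and my bet is that the extra base mops up acid that would otherwise kill cells.

Here is a setup you can use.

1. Autoclave brain-heart infusion, cool it, titrate to pH 9.0 with 1 M NaOH, and filter-sterilize.
2. Add 10 µg/ml hemin and 2 µg/ml NAD at the last minute, as NAD doesn't keep in alkali.
3. Don't add ornithine if your strain has the potE-speF operon. At 50 mM, it leaves wild-type Rd KW20 with no detectable survivors by morning, whether you begin at 7.5 or 9.0.
4. Dilute log-phase cells 1:25 into 5 ml and shake at 250 rpm and 37 °C for 18 hours.
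5. Plate dilutions to get your yield. An optical density reading counts the dead along with the living.

If you have Rd KW20 and that recipe suits you, just use it. With any other strain, broth, inoculum, atmosphere or timing, 9.0 would be my first try, run beside 7.5. Give both the same inoculum, measure pH and viable counts in early stationary phase and at the hour you would load swabs, and do that on three different days.

Stay near neutral if there is no gain or the alkaline start interferes with your recovery test, and in that case harvest sooner if counts drop overnight. Otherwise, if 9.0 keeps coming out ahead at harvest, load your swabs from those cultures.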